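Molecular energy models are built to predict energies for shapes never seen in training. Some fix their single-atom terms from the average training energy, which makes loose atoms as stable as the molecule. The fitted interactions compensate, and unseen barriers can become drops, probably because no deep binding well was learned.

Counting viral founders in plant cells has a similar weakness. The count comes from cells showing both of two reporter colours, and presuming equal colour shares makes it too low when they are unequal. In each case, an untested input distorts what is fitted around it.

**Exercise**

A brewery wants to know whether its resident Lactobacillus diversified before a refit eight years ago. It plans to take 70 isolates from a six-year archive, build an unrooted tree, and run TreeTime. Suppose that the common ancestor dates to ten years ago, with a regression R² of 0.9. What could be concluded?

**Solution**

The estimate rests on a starting point chosen beforehand, and any error there passes into the fitted values. TreeTime's root stands where the atom terms and colour shares stood, with node dates compensating. The ancestor could be older or younger, so the refit question remains open.

Root-to-tip regression can misplace a root despite a high R², because it ignores shared ancestry. Chemists can calculate correct atom energies separately, but the brewery has no such reference, and must estimate its unknown jointly, as virologists should. Run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` on lengths in substitutions, check the diagnostics, and see whether the ancestor's whole credible interval precedes the refit.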